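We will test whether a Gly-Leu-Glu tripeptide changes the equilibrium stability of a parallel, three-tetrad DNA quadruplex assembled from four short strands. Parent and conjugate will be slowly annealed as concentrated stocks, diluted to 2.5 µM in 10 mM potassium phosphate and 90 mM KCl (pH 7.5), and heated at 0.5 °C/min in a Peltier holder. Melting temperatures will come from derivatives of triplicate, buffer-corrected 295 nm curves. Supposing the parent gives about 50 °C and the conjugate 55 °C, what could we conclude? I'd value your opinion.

Consider what a strand experiences. In the concentrated stock it meets three partners often enough to assemble. After dilution to 2.5 µM, the quadruplex persists because it dissociates very slowly in potassium, whether or not it is favoured at equilibrium. As the holder warms, dissociation accelerates until complexes fall apart within minutes. The released strands must then find three partners again, a process whose rate depends on roughly the third or fourth power of concentration.

The main risk is therefore that assembly cannot keep pace with heating. At 0.5 °C/min, a transition spanning 20 °C takes 40 minutes, so equilibrium would require reassembly within minutes. For short, separate strands at low micromolar concentration, it typically takes days or far longer. The mismatch is several orders of magnitude, and each dissociation is effectively irreversible. The 295 nm curve can still be smooth and reproducible, but its midpoint marks where dissociation becomes fast relative to the ramp. Thermal lag in the cuvette is much smaller and is shared by both samples.

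Equilibrium stability depends on both association and dissociation rates. The peptide could change association, for example through glutamate charge or steric bulk, and this experiment would miss that. A few-fold change could cancel or reverse the apparent advantage.

The 5 °C shift would thus indicate that the conjugate dissociates more slowly in this temperature range, but it would not establish greater equilibrium stability or yield a valid van 't Hoff free energy. Cooling should show little refolding, and slower heating should lower both midpoints. The values should be reported as apparent half-dissociation temperatures at the stated ramp. To answer the equilibrium question, dissociation should be measured isothermally and association at higher strand concentrations, then the rate constants combined at a common temperature.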